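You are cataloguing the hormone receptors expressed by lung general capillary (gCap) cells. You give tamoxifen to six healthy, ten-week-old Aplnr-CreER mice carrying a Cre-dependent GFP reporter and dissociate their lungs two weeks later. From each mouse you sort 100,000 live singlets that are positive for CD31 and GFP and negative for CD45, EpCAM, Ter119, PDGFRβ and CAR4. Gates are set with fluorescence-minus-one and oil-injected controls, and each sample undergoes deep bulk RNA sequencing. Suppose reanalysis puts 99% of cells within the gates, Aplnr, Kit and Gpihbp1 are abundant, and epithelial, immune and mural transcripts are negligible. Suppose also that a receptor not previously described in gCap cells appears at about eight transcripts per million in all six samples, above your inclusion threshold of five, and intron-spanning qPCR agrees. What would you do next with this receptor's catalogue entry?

Eight transcripts per million in six deeply sequenced samples is too consistent to be counting noise, and intron-spanning qPCR makes genomic DNA or misassigned reads unlikely. I believe the transcript is in the tubes. Tamoxifen could alter a hormone receptor's expression, though two weeks of recovery makes that a lesser worry. But my entry would say that gCap cells make this RNA, and both assays pooled 100,000 cells.

How much foreign material would it take? If one cell in a hundred expressed the receptor at 800 transcripts per million, with similar RNA content per cell, it would supply the whole signal. That is high for a receptor, but possible. Epithelial, immune and mural cells are poor candidates, because they would have brought their own abundant transcripts along. The CAR4 gate should have removed most aerocytes.

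Other endothelial cells are harder for me to dismiss. Those lining veins, arteries and lymphatics carry CD31 and can pass every negative gate, so their exclusion rests on GFP. Any that expressed enough Aplnr to recombine the reporter, with venular cells being plausible candidates, would count towards my 99% purity. Reanalysis shows that cells meet my gates, so it does not even cap this population at 1%. At 4% of the sample, they would need only 200 transcripts per million, while Aplnr, Kit and Gpihbp1 would remain abundant. The same sort would collect them from every mouse, and qPCR would agree. I could then be assigning a hormone response to capillaries when it belongs to small veins.

The receptor may well be expressed by gCap cells, but these data cannot distinguish low expression in many cells from high expression in a few neighbours. I would mark the entry as detected in the sorted population, with its cellular source unconfirmed, and run single-molecule fluorescent in situ hybridisation for the receptor, Aplnr and Kit on untreated lung sections that include larger vessels. I will list it as a gCap receptor if its transcripts lie within those marked cells in the alveolar walls.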